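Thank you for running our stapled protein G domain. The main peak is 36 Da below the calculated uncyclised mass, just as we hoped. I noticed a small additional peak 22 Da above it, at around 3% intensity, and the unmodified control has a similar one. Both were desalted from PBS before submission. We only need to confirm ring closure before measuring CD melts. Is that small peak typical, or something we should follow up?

That small peak is typical and needs no follow-up. An extra 22 Da is a sodium adduct, where sodium replaces a proton during ionisation. Traces commonly survive desalting from PBS, which is why your control shows it too.

The 36 Da loss at the monomer mass matches the elimination of HCl expected on ring closure, so go ahead with the melts.

For CD, about 0.2 mg/mL in a 1 mm cell works well, using 10 mM phosphate because chloride absorbs strongly below 200 nm. Follow 222 nm at 1 °C per minute, and rescan after cooling to check reversibility. Protein G domains can be very stable, so if the stapled one hasn't finished unfolding by 95 °C, repeat both samples in about 2 M guanidinium chloride.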